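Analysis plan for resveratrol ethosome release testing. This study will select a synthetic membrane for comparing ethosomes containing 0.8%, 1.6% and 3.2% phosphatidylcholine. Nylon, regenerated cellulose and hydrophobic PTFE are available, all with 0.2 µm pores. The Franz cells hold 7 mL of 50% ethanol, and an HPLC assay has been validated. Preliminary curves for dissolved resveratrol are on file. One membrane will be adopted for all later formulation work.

Rationale. Selection will rest on how the actual ethosomes behave across membranes. Materials that pass free drug equally well can order formulations differently, because vesicles may associate with one material and imitate sustained release. A large solution-to-ethosome rate ratio will earn no credit, since that criterion rewards the interference.

Design. Each membrane will receive all three ethosomes and a concentration-matched solution in their solvent, with six replicates, for 72 runs. The 3.2% formulation will stay in any reduced design, because interference may appear only at high lipid content. Membranes will soak in receptor medium for one hour, and sampling will cover eight hours.

Endpoints. Cumulative release will be Q = (CV + vS)/A, with C the present concentration, V the receptor volume, v the withdrawn volume, S the total of previous concentrations and A the diffusion area. Each cell's linear region will be fitted as Q = k√t + b, giving rate k and lag (−b/k)². Every used membrane will be cut up, sonicated for 15 minutes in ethanol and assayed, with retention expressed as a percentage of dose.

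Comparison. For each donor and membrane pair, we will calculate the difference in mean log rate and its 95% confidence interval, then exponentiate to obtain a rate ratio. Ratios that vary with composition beyond replicate scatter, or a reversed formulation order, will show that at least one membrane influences the comparison.

Decision. A membrane combining lower rates, longer lags and higher retention will be rejected. We will prefer one with low retention and brief lags for all three ethosomes. No universal cutoffs are established, so the judgment will be comparative.

Limits. Receptor fluid will be tested for phospholipid, since vesicle passage or disruption could raise apparent release. The choice will apply only to this drug and medium, and will not imply a ranking on skin.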